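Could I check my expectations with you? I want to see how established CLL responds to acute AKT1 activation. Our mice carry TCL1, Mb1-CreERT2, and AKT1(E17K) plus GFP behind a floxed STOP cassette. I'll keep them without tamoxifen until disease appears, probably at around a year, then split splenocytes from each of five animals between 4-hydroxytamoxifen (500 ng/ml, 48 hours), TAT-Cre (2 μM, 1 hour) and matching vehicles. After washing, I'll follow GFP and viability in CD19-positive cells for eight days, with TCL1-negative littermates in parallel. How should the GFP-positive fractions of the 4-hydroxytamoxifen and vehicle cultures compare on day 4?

The main thing to weigh is recombination before you add any drug. CreERT2 can leak, deletion of the STOP cassette is permanent, and your mice have a year to accumulate such events. To erase the difference between cultures, though, most of the leukemia would have to be recombined already. Mb1-CreERT2 is generally well controlled by tamoxifen, so that would require a rare recombined cell to found or overtake the dominant clone. Active AKT could favour this in an individual animal, but a small background is the likelier outcome, and it is not a given that extra AKT signalling benefits CLL cells. Because GFP reports the same deletion, you would also see the problem directly in freshly isolated CD19-positive, CD5-positive cells.

The other consideration is whether induced cells survive long enough to be counted. CLL cells die readily in culture, and strong AKT activation could either protect or harm them. General death affects both arms, while selective death would have to remove nearly every recombined cell within a couple of days of expression to hide induction. It is more likely to appear as a changing GFP fraction across your time course. Your dose is about 1.3 μM, which is ample for recombination and does not require the cells to divide.

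On day 4, you should therefore see a clearly higher GFP-positive fraction with 4-hydroxytamoxifen. As a rough estimate, expect tens of percent of live CD19-positive cells, against near zero to a few percent with vehicle. TAT-Cre should also raise GFP above its own vehicle, although its efficiency may differ. Go ahead as planned, recording day 0 GFP for each animal and setting aside any leukemia that is already substantially positive. Then use absolute live GFP-positive and GFP-negative counts through day 8, alongside the littermates, to judge whether AKT1 activation helps or harms the cells.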